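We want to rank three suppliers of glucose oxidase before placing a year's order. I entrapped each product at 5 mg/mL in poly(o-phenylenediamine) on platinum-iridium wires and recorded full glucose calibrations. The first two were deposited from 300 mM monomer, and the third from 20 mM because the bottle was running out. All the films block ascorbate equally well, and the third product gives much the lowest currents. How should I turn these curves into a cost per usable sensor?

A ranking from these curves could blame the third supplier for a weakness caused by your bath. Thinning the monomer that far may cut the trapped activity many times over, despite the larger share of enzyme in the mixture. Matching ascorbate rejection only shows that all the films sealed.

Get more monomer and remake all three sets at 300 mM, with several wires each and identical deposition conditions. The literature is divided on this effect, so also run one product at 20 mM to see whether it occurs in your hands.

Fit each curve to J = Jmax/(1 + KM/[glucose]), where J is current density, and take Jmax/KM as sensitivity. Divide the glucose slope by each wire's peroxide slope to allow for differences in detection, with about 2% indicating a good sensor. Count a wire as usable if its sensitivity and its ascorbate-to-glucose current ratio meet your needs, then divide bath cost by usable wires.

Try 1 mg/mL enzyme before ordering, too. With concentrated monomer, it may work equally well and shrink your bill.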